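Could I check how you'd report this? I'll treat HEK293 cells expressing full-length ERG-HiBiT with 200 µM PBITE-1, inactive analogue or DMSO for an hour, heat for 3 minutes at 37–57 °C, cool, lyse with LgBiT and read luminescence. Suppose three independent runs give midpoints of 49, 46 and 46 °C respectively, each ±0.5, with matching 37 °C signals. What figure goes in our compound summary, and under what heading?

Let's look at what cancels when we subtract the midpoints. HiBiT could alter ERG's stability, but all three arms carry the same tag, so a baseline offset drops out. What wouldn't cancel is the tag changing the response to compound. To invent this shift, an eleven-residue peptide would have to create an interaction that distinguishes PBITE-1 from its analogue. That is unlikely, although native ERG needn't shift by exactly the same amount.

We also have 200 µM compound, which could inhibit luciferase or change ERG abundance. The matching 37 °C signals argue against both, and a constant scaling of light wouldn't move a midpoint anyway. The analogue matching DMSO also argues against a general effect of loading cells with this kind of molecule.

So we take 49 − 46 and report +3 °C under "Cellular target engagement: ERG-HiBiT thermal shift (CETSA ΔTagg)". The uncertainty is about ±0.7 °C if the errors are independent. Alongside it we note HEK293 cells, 200 µM for one hour, three minutes of heating, three runs and no shift with the inactive analogue. This is an apparent stabilisation at one concentration, so it doesn't give us an affinity.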